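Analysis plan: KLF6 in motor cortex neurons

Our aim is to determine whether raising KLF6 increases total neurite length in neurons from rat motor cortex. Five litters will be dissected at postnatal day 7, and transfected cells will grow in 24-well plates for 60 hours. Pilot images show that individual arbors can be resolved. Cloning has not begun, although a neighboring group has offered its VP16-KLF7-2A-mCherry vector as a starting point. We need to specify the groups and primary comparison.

The primary comparison will use untagged KLF6, with transfected cells identified by a separate EGFP plasmid at a reporter-to-test ratio of 1:4. We will not base it on the offered vector. Although VP16-KLF7 functions ahead of 2A-mCherry, KLF6 in that position can forfeit most of its effect, inviting a false negative.

Wildtype KLF6, including its stop codon, and the EBFP control will share a CMV backbone and total DNA dose. We expect roughly 90% or more of labeled neurons to express both plasmids, making misclassification a minor cost. KLF6 immunostaining will check this assumption, and poor overlap will prompt a revised ratio.

We will measure βIII-tubulin arbors from no fewer than 200 green neurons per group and analyze culture means paired by litter.

Because the 2A loss is unexplained and only roughly quantified, any linked construct will form a secondary group. Its retained activity will be calculated from mean lengths as (linked − control)/(untagged − control). Only a value near one will qualify it for later work.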